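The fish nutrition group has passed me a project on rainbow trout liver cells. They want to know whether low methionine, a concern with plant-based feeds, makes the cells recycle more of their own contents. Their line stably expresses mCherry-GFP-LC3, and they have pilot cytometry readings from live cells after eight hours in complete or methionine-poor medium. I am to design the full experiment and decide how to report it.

What happens to this reporter after it reaches a lysosome? Its green goes out in the acid, and its red disappears with digestion. In mammalian cells those losses can nearly match within six hours, so a green/red quotient could tell me that active recycling is absent.

Results are mixed even among mammalian labs, and I can't assume the same timing in cool-grown trout cells. I'll run a starvation time course, look for an early point when both colours fall beyond replicate noise, and see whether bafilomycin A1 largely preserves them.

Methionine shortage might also reduce reporter synthesis. I therefore need trout cells expressing mCherry-GFP without LC3, given exactly the same media.

For each colour, I'll express the low-methionine median as a fraction of the same-plate complete-medium median. The LC3 line's fraction divided by the control line's fraction is R. My report will list autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry), from at least three independent experiments. If both exceed the variation among complete-medium wells, I have support for increased recycling.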